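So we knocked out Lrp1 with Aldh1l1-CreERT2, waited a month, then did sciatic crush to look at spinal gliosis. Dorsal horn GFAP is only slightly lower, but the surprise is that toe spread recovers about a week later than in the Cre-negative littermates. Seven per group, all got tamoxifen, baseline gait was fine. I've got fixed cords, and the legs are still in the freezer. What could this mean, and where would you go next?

I'd first suspect Lrp1 loss in Schwann cells, where it supports survival and repair after injury. Aldh1l1-CreERT2 can recombine in satellite glia, and it can also lower a floxed protein in tongue nerves, where Schwann cells express Aldh1l1. Its activity in sciatic nerve is less certain and needs checking in your mice, but would fit slow recovery with little GFAP change.

Ventral horn astrocytes supporting injured motor neurons come next, followed by uneven crushes, particularly if genotypes were operated on separately.

1. Keep the legs frozen until you're ready. If unfixed, take some sciatic nerve for recombined-allele PCR, with cord and Cre-negative nerve as controls, then thaw the rest in cold 4% paraformaldehyde.
2. Stain both sides for LRP1 with SOX10 and a macrophage marker, and compare with the Cre-negative littermates. Loss in Schwann cells is the key result, since PCR can't identify the cell type. Whole-nerve signal may fall only partly, because macrophages also make LRP1.
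3. Compare distal axon counts and foot muscle endplate innervation using neurofilament and bungarotoxin. Freezing will have compromised fine myelin morphology.
4. In the cords, confirm astrocyte deletion and examine ChAT-positive motor neurons, ventral gliosis and any attached ganglia.

If the legs are uninformative, run a reporter-carrying cohort with blinded crushes and measure SCG10-positive sensory axon regrowth at day three, keeping the ganglia. If peripheral glia are recombined, compare Plp1-CreERT2 deletion, which also hits oligodendrocytes, with intraspinal astrocyte-targeted AAV-Cre before attributing the delay to astrocytes.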